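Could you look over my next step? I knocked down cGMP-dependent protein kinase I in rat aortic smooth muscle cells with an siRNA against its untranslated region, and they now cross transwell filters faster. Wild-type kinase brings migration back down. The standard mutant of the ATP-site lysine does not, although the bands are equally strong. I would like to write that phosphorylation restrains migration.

That remains unresolved, because even a standard, well-expressed mutant can have altered shape or partner binding. Disable the kinase by other routes too. Substitute a single cGMP-contacting residue in the regulatory region, and make a fragment that lacks the kinase domain but keeps the interaction region whole. Express everything at matched levels, then measure migration and cGMP-stimulated substrate phosphorylation.

One verified inactive variant that rescues argues that phosphorylation is dispensable, even if the others fail, so check it carefully for residual activity. If all fail, a catalytic requirement is more plausible, though unproven.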